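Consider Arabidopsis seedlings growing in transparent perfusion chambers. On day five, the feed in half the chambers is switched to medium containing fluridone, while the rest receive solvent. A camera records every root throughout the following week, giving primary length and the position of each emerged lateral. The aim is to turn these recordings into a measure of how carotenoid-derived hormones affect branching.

The natural first calculation is total laterals divided by primary length, N/L. To see why it fails, follow how the root was built.

At the switch it has length L₀, and by time t it has added ΔL. If these segments bear A and B laterals respectively, then

N/L = (A + B)/(L₀ + ΔL).

Fluridone raises A, apparently through transient auxin excess, while lowering B and ΔL. One ratio cannot resolve three changes. Dropping the denominator leaves A + B, whose changes can cancel. Keeping only B loses the induction. We therefore need two differences between group means:

Old-zone effect = A(treated, t) − A(solvent, t).

New-zone effect = B(treated, t) − B(solvent, t).

Neither has a denominator, so with comparable starting roots, a positive first difference means additional laterals. The procedure follows.

1. Register each tip at the switch, and tabulate both counts and lengths daily.
2. Evaluate the differences around days three to four, since later frames increasingly mix in carotenoid deficiency. This timing comes from one plate setup, so verify it in your chambers. Stage primordia to separate initiation from accelerated emergence.
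3. Calculate overall density as N divided by the distance from the root–shoot junction to the youngest emerged lateral, excluding the bare tip.
4. Test ABA and strigolactones through add-backs and inhibitor-treated mutants. Failed rescue and normal mutant responses argue against them.
5. Harvest roots separately for auxin within 24 hours, as no shoot increase is expected. Resistance in auxin mutants chiefly concerns elongation.
6. Establish specificity by reproducing the response with another phytoene desaturase inhibitor or suppressing it with a resistant enzyme.
7. Supply about 20 µM retinal and see whether both differences shrink. Read elongation rescue by day two, before it fades. Rescue would not prove retinal depletion or its control of auxin breakdown.

Seedlings germinated in inhibitor have no pretreatment segment, so this derivation excludes them.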